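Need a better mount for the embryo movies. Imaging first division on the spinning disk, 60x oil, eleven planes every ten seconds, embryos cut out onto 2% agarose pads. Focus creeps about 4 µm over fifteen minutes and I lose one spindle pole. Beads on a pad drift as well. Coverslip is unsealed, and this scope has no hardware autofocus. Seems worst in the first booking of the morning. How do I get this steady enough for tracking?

Your best bet is to seal the mount and warm up the microscope. An unsealed agarose pad shrinks as it dries, and the morning pattern suggests thermal drift on top of that. Since beads drift too, the embryos themselves aren't the problem.

Make a fresh, thin pad for each mount, using one layer of lab tape as a spacer. Trim it smaller than the coverslip, add the embryos in a few microliters of egg buffer, wick away any excess so the coverslip doesn't float, and seal with VALAP or melted Vaseline. Keep carcasses and bacteria to a minimum, since they use up oxygen. Choosing embryos before pronuclear meeting gives the mount a few minutes to settle.

Have the system and any temperature control switched on at least an hour beforehand, and keep the oil and slides beside the scope. Leave the objective oiled against a dummy slide while you dissect, and shield the stage from air vents.

To separate the causes, image beads dried directly onto a coverslip for fifteen minutes, first cold and then warmed up. Drift only when cold is thermal. If those beads hold still but beads on a pad move, it's the mount. If dried beads still drift when warm, check the slide clips and stage insert, then ask the facility to check the focus drive.

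If sealed pads still creep, drop the agarose and mount in egg buffer with 20 µm polystyrene beads as spacers, again sealed. This gives reproducible, gentle compression, but stick to one mount for the whole dataset because compression affects spindle behavior.

For the next session, add two or three planes at each end of the stack, trimming the exposure to keep the light dose similar. Aim for under 1 µm of drift per movie. You can register that out afterward, and slow drift barely affects pole-to-pole distance as long as both poles stay in the stack.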